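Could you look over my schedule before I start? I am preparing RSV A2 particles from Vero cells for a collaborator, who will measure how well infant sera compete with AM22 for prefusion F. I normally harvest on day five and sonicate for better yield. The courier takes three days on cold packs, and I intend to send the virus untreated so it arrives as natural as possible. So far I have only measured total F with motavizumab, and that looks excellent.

Here is the plan I would follow, since sonication and three chilled days could leave almost no prefusion F, however good motavizumab looks.

First, time the harvest by the calibrated AM22-to-motavizumab ratio, beginning near 60 hours. Scrape and clarify cold, with no sonication.

Next, fix straight away, because refolding is permanent. Compare formaldehyde levels around 0.05% for 12–24 hours at room temperature, alongside untreated virus. Choose the middle of the range retaining a high ratio and total F.

Finally, dialyze into 550 mM sodium chloride, store at −80 °C, verify inactivation separately and ship frozen. Have your collaborator recheck the ratio.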